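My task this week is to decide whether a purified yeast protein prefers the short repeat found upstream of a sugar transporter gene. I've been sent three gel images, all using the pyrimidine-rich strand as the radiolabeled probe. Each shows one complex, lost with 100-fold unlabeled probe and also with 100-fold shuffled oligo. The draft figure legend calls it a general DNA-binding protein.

Every gel uses the same strand. The purine-rich partner never entered a tube, so it could be a much better ligand without leaving any trace here. The shuffled lane doesn't rescue the legend either. When probe saturates a limiting amount of protein, that much competitor can cut the band to about a tenth despite binding tenfold more weakly.

I therefore need affinities for the purine strand, the pyrimidine strand, their duplex, and shuffles with the same lengths and compositions. I'll add a fixed-length series of repeat counts to locate the plateau.

I'll put biotinylated DNAs on a surface plasmon resonance chip at equally low loading, then titrate protein from 50 to 800 nM, extending as necessary. Fitting equilibrium response to Rmax × P/(Kd + P), for protein concentration P, gives apparent Kd values whose ratios measure preference. Any fusion tag gets its own control run.

I can't say how likely a hidden preference is. Until I've measured it, the legend should describe the competition and leave selectivity open.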